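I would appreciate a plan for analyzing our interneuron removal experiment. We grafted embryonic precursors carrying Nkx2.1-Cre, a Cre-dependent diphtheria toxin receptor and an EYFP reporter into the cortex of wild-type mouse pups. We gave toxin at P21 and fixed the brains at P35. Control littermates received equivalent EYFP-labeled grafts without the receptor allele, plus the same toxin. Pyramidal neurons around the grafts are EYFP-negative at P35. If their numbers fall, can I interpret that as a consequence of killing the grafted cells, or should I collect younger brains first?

A quick verdict that the pyramidal neurons might be hidden direct targets would misread this design and cost you unnecessary litters. That worry belongs to animals that inherit both the driver and the receptor allele. In them, a population can be weakly labeled and vulnerable at dosing, then look negative by collection, so it takes a dosing-age map and daily death stains to define the lesion.

Your hosts are wild type. Their neurons have no receptor transgene to activate at any age, and ordinary mouse cells are highly resistant to standard ablation doses. You can go ahead with the P35 brains.

Confirm graft depletion by comparing EYFP-positive cell counts between groups. Count host pyramidal neurons blind, layer by layer, in strips of constant width at matched distances from the graft site. Average within each mouse, and give 100 × ablated count / control count with its uncertainty. Your controls already account for surgery and toxin exposure. A deficit can be read as secondary to killing the graft, which includes any local inflammation that its death provokes.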